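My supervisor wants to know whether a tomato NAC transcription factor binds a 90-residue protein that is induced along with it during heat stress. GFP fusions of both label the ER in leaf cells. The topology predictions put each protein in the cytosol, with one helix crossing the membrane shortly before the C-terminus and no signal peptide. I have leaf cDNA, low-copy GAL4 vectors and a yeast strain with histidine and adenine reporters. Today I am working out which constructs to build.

My instinct is to keep just the soluble parts, since the reporters are in the nucleus. That could give me a blank plate for a real pair. Tail-anchored proteins can interact selectively here while intact, and their anchor regions may supply the contact or line the partners up.

So my four main constructs will be both complete proteins, each as bait and prey, with GAL4 domains at the N-terminus and native stops retained. One extra reverse primer per gene gives four more that end before the helix. I will test both intact, each cut singly and both cut, in both orientations, on both selections.

Empty vectors will catch self-activation, a real possibility with a NAC bait. I also need an unrelated tail-anchored ER protein to catch stickiness, and ideally a close relative.

If only anchored pairs grow, controls stay blank and the deletions are expressed, the signal needs the anchor region, though the helices need not touch. If the cut pair grows, the cytosolic parts suffice. If nothing grows, I will try split-ubiquitin. The precedent is slim, so I cannot predict which it will be. Any positive goes into leaves for co-localization and reciprocal co-immunoprecipitation, using N-terminal tags, with and without anchors.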